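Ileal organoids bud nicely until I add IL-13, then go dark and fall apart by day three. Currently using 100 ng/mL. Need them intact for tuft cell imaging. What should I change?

Drop the IL-13 to 10 ng/mL and fix at 48 hours. Your dose is probably driving excessive secretory differentiation and exhausting the crypts, and 5 to 20 ng/mL usually induces plenty of tuft cells.

1. Start treatment two or three days after splitting, while organoids are small and newly budded, because older ones fill with debris and burst.
2. Compare 0, 5, 10 and 20 ng/mL at 48 and 72 hours, and use the lowest dose giving good DCLK1 staining.
3. Refresh the medium daily. If low doses still kill them, try fresh R-spondin and Noggin, then a 24-hour pulse followed by a day without IL-13.

Some darkening is normal as secretions accumulate. Grow them in chamber slides and fix in place with room-temperature 4% PFA for 30 minutes, washing gently because the Matrigel loosens.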